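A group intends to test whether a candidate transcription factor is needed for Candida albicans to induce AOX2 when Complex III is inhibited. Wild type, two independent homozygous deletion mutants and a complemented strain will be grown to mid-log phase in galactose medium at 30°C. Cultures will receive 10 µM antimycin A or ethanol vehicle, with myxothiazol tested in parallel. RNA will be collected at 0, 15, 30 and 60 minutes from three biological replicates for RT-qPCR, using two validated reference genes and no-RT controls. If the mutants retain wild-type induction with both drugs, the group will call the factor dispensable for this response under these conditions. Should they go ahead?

The treated cultures differ from untreated cells in receiving solvent as well as inhibitor, and ethanol is a carbon source that could itself shift AOX2 expression. The vehicle cultures, sampled over the same hour, account for that and for any drift caused by handling. Antimycin A might also act somewhere other than Complex III, but myxothiazol is chemically distinct and blocks a different site in the complex, so agreement between them makes a drug-specific effect an unlikely explanation.

The mutants could differ from wild type in more than the missing factor, because transformation of Candida albicans can introduce aneuploidy or loss of heterozygosity. Two independent deletions and a complemented strain address this, and an accidental change that restored normal induction in both mutants is improbable. They might also grow more slowly on galactose, but treating all strains at mid-log phase aligns their growth state, and each strain has its own vehicle baseline. Galactose avoids strong glucose repression and keeps the cells respiring, so the inhibitors have something to act on. Even if it raises basal AOX2, the wild type will show directly how much induction remains to be measured.

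Respiratory arrest can alter housekeeping transcripts, which would distort normalization, but the two reference genes are validated, and the no-RT controls cover genomic DNA. A single late sample could hide a delayed response, whereas sampling at 15, 30 and 60 minutes should reveal one. Three biological replicates may miss a small contribution, though they are adequate to tell retained induction from its loss.

A redundant regulator could compensate for the deletion, but that would not undermine the proposed conclusion. Calling the factor dispensable under these conditions claims only that cells can mount the response without it, and this is what the experiment measures. The group should go ahead as designed.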